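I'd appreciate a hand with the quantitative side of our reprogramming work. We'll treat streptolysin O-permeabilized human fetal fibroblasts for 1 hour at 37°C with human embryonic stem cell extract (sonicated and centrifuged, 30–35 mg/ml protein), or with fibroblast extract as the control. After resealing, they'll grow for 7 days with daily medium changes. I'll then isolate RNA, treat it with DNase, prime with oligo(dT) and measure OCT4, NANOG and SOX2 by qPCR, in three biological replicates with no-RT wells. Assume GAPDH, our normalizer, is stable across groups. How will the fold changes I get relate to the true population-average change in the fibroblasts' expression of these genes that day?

I start from what the qPCR sees, which is any polyadenylated RNA matching the primers, whichever cell made it. The stem cell extract will contain OCT4, NANOG and SOX2 messages, and neither DNase, no-RT wells nor the fibroblast extract control would distinguish them from new transcripts. So if no reprogramming occurred, would I still see a signal on day 7?

Just after resealing, I probably would. But these regulatory messages typically have half-lives of a few hours. Even allowing a generous eight hours, 168 hours gives 21 half-lives, or roughly a millionfold loss. If each fibroblast took up as much as a stem cell's worth, roughly hundreds of copies, far less than one copy per thousand cells would remain. Cell division dilutes that further, while RNA outside the cells faces nucleases and daily medium changes. To leave even one copy per cell, I would need both that generous uptake and a half-life of about a day. Surviving donor cells are also implausible after sonication and centrifugation. Without activation, I would expect treated cells to look like controls.

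What else could give or hide a signal? OCT4 and NANOG have processed pseudogenes, and SOX2 has no introns, but DNase and the no-RT wells cover genomic DNA. Transcribed pseudogenes call for the usual gene-specific primers. The control fibroblasts may also sit near the detection limit. That would matter for the size of a ratio, so if they fail to amplify reliably, I would report a lower bound instead of assigning them an arbitrary Ct.

With stable GAPDH and specific, efficient assays, I expect your fold changes to approximate the true population-average change in the fibroblasts' own transcripts on day 7, without meaningful inflation from extract RNA. That average could come from a few strongly responding cells or many weakly responding ones.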